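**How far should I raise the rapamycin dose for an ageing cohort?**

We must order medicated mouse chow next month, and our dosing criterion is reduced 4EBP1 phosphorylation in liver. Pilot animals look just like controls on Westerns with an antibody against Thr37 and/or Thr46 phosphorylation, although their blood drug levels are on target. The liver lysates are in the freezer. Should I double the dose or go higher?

**Best answer**

Your present dose may already work. That antibody also sees 4EBP1 left with one phosphate, whose accumulation can offset loss of the two-phosphate form.

Check before ordering. Trypsinise equal liver protein, spiking every digest equally with heavy versions of both phosphopeptide forms. Use your Western antibody on beads to collect them for mass spectrometry. For each form, divide native/heavy in dosed mice by native/heavy in controls, then by the total 4EBP1 change measured from an unmodified peptide. If the two-phosphate form has dropped, these sites are responding, and the blot gives no reason to escalate.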